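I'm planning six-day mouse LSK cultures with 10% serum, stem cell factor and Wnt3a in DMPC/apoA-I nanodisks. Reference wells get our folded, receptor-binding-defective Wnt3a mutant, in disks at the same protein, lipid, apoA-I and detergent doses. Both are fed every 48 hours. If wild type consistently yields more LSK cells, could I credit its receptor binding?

Whenever an agent arrives with other material, I ask whether that material could explain the result. Mast cells, for example, bind antibodies regardless of specificity, so they look positive beside a control with the antibodies left out. In your system, empty disks raise total and absolute LSK counts without detectably stabilizing β-catenin, whatever HDL's suppressive effects in animals might suggest. Against buffer, that gain gets mistaken for cargo activity.

That mistake requires the groups to differ in their exposure to disks, and yours don't. Both receive the same carrier on the same schedule, with only receptor binding disabled.

So yes, you could. Run it as planned, multiply viable counts by LSK fractions, and compare wild type with mutant, paired across independent experiments.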